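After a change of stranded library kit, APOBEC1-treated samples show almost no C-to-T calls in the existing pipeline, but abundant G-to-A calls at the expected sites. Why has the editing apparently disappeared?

The editing is almost certainly still there. Your new kit probably reads the opposite strand, so the pipeline reports C-to-T edits as their complement, G-to-A.

- Confirm the orientation by running RSeQC's infer_experiment.py on one old and one new BAM. Read 1 should switch between sense and antisense.
- Correct the strandedness setting and rerun from the first step that uses it. For dUTP kits, read 1 is antisense, which means RF in HISAT2 and -s 2 in featureCounts. Regenerate expression counts too.
- If the orientation is unchanged or the caller has no strand option, assign strand from the gene annotation. Against the reference genome, real edits appear as C-to-T in plus-strand genes and G-to-A in minus-strand genes.

You should not need to remake the libraries.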